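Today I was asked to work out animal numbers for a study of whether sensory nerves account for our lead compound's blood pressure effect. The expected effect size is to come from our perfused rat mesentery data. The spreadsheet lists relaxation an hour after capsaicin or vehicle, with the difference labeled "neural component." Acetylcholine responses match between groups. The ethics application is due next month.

I cannot size a study on that column yet. Capsaicin liberates CGRP, which can leave the endothelium making almost no stimulated nitric oxide (NO) an hour later. The matching acetylcholine responses reassured me at first, but prostanoids can fill that gap. If the column includes lost NO, I would overestimate the neural effect and request too few rats.

I will first ask for companion beds, tested before and an hour after capsaicin or vehicle. They need 10 µM indomethacin from 15 minutes beforehand, sodium-substituted 70 mM KCl, and a one-minute pulse of 100 nM acetylcholine. Weakened relaxation with an intact SNAP response (300 nM, two minutes) would confirm the endothelial deficit.

The replacement estimate is percentage relaxation to our compound after vehicle minus that after capsaicin, at matched phenylephrine tone, with indomethacin plus 100 µM nitro-L-arginine (45 minutes or more). This misses nerves acting through NO, so I also want 300 nM CGRP(8–37) tested without capsaicin.

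The concern rests on one group's isolated mesenteries, and any extrapolation to blood pressure will need a pilot.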